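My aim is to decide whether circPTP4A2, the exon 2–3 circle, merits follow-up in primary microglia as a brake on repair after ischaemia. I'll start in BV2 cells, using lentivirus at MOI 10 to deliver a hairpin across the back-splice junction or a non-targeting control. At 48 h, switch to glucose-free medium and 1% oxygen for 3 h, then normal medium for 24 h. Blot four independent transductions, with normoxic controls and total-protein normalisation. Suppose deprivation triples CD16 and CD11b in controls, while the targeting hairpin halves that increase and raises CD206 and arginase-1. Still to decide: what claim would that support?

I first think about what hairpin knockdown relies on. It was developed for linear messages and needs an accessible, largely cytoplasmic target with a distinctive sequence. An exonic circle generally qualifies: Argonaute cleavage needs neither a cap nor a tail, and the back-splice supplies the distinctive sequence.

Could the hairpin also silence linear Ptp4a2, which contains the same exons? A guide centred on the junction matches only about ten consecutive bases at either linear site, whereas efficient cleavage needs pairing through the seed and well past the centre. It would take a markedly off-centre design or a close resemblance to a normal splice junction to change that. I consider this unlikely, and measuring the linear message alongside the qPCR confirming circle depletion would settle it. Seed-mediated repression of unrelated genes remains possible with any single hairpin, so I would take a second, shifted junction hairpin into the follow-up.

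I also ask whether BV2 cells have the properties this readout needs. They are immortalised and respond differently from primary microglia, but a threefold induction shows that they respond to this insult. Lower CD16 and CD11b together with higher CD206 and arginase-1, normalised to total protein, is hard to explain by general toxicity or loading. Both arms receive the same viral dose, and the normoxic samples will show whether the shift also occurs at baseline. The model is adequate for choosing a candidate, although these markers don't measure repair itself.

I would claim that targeting circPTP4A2 blunts the inflammatory marker response and increases repair-associated markers in BV2 cells after oxygen and glucose deprivation with reoxygenation. With knockdown confirmed, that is consistent with the circle favouring an inflammatory state, and it merits follow-up in primary microglia. There I would test the proposed brake on repair functionally, through debris clearance or neuronal survival.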